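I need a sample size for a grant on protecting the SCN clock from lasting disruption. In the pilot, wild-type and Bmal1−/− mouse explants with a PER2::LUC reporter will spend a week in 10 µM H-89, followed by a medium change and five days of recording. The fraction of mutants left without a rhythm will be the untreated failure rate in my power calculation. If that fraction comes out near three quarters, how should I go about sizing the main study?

Most people would put that fraction straight into the calculation, but it would overstate lasting loss. After chronic H-89, wild-type explants resume cycling immediately on washout, while Bmal1−/− explants usually restart only after a second washout. That pattern comes from qualitative observation, so it supplies no rate you can borrow. Move each arrhythmic mutant's membrane into another dish of fresh, drug-free medium after your five days, and try a further week of recording. Base your power calculation on the fraction still arrhythmic at the end of that week.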